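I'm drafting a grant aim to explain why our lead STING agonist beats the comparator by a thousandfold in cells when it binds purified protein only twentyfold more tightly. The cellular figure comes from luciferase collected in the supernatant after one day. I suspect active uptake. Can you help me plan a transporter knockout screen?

Find out first whether the thousandfold figure lasts. With an accumulating reporter, a slower agonist keeps gaining ground, so your unexplained fiftyfold excess might largely disappear at an earlier harvest. Obtain wide, complete curves at 8, 16 and 24 hours, and test whether the log EC50 ratio changes across independent repeats. Compare the onset of STING phosphorylation using each compound's 24-hour EC80. If the gap moves, build the aim around that time course and choose screening doses for the actual harvest time. A lag alone would not implicate a transporter.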